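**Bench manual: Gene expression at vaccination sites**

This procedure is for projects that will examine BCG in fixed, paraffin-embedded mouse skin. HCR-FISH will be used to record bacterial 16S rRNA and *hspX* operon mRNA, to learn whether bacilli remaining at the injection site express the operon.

Envelope pretreatment exposes *M. tuberculosis* that retrieval misses in mouse lung. Start there, but check it, because BCG performance is unestablished and labs' results conflict.

Try routine digestion with 16S, known expressed mRNA and negative-control probes. If only rRNA is convincing, treat rehydrated 5 µm sections as follows, at 37°C unless specified, with 200 U SUPERase·In per 100 µL.

1. For capsule sugars, apply 1 µg/mL amylase and 1:1000 pullulanase (pH 5, 1 hour).
2. For lipids, apply 1% SDS (room temperature, 15 minutes).
3. For proteins, apply 10 µg/mL proteinase K (pH 7, 10 minutes), then 30 U achromopeptidase (pH 8.5, 40 minutes).
4. For further permeabilization, apply 0.2 M HCl (2.5 minutes).
5. For mycolates, apply 1 mg/mL trehalose dimycolate hydrolase and 1.5 mg/mL lysin B (pH 8, 2 hours).
6. For peptidoglycan, apply 10 mg/mL lysozyme (pH 7, 1 hour).
7. For crosslinks, heat in Tris-EDTA (95°C, 15 minutes), then cool slowly, wash and prehybridize.

Adopt this treatment if it outperforms routine digestion on an identically mounted and imaged neighboring section.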